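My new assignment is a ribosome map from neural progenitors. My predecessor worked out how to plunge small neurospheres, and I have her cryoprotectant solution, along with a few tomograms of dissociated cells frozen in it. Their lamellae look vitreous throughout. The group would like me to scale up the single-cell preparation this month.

That solution was chosen for a whole ball of cells. Single progenitors cool faster, so I may be sacrificing contrast, and with it alignment accuracy, for protection they do not need. Clean ice cannot warn me of that. Mouse blastomeres need only about a third of the intact-embryo dose, with 2.33% each of DMSO and ethylene glycol sufficing and 1.75% failing. To locate my own boundary, I will try full, half, third, sixth and zero strength, screen replicate lamellae, and scale up the most dilute condition that vitrifies reliably.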